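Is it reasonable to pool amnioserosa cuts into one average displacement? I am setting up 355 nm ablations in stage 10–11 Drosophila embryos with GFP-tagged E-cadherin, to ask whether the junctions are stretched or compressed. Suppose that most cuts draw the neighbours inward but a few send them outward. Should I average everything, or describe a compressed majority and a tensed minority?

Sort the cuts by nuclear damage before doing either. Inward movement is the usual amnioserosa response, and the occasional outward movement goes with cutting the nucleus under the junction. The support is correlational, since it does not come from deliberately hitting some nuclei and sparing others. Even so, such a cut injures two structures and cannot establish tension in one of them.

Your GFP channel will not reveal which cuts these are. Many nuclei in this tissue extend under the next cell, and laser damage reaches beyond the plane you focus on.

Use embryos that also carry Histone-RFP. Acquire z-stacks in 0.3 µm increments, log whether each shot strikes a nucleus, and measure displacement between projections taken 0.8 s before and 4.8 s after it. Uncut regions give you the drift, and germband cuts show what real recoil looks like.

Expect your outward cases to fall largely among the hits. Show those separately without calling them a tensed minority, and calculate your average from the cuts that spared the nuclei.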